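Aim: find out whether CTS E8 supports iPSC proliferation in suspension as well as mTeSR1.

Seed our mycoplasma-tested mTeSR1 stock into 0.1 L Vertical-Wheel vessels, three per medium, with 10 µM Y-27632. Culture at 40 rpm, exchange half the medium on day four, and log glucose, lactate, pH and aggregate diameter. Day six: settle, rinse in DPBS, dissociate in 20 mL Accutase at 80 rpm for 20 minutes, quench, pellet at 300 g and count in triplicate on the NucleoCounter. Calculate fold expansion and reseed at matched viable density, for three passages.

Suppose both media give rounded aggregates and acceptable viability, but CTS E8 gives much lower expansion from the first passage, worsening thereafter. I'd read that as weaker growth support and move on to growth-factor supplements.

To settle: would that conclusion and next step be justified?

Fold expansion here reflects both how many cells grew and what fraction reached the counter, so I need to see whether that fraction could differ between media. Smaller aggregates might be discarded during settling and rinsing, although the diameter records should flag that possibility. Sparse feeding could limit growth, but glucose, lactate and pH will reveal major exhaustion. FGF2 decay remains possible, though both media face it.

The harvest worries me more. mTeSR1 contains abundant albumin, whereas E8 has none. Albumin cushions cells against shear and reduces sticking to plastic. Stirring just 20 mL at 80 rpm is much harsher than culture, so E8-grown cells might rupture during dissociation itself, and reseeding injured survivors could worsen each passage.

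Would your controls notice? Viability omits cells that have disintegrated, replicate vessels repeat the same loss, and diameters and metabolites describe the culture before harvest. The reference count must therefore bypass the stirred digestion.

I would postpone supplements and measure recovery in both media. Before each harvest, withdraw 3 mL of well-suspended culture, pellet it and digest in 1 mL Accutase for 20 minutes at 37 °C, flicking every five minutes and triturating only at the end. Scale that sample's total to the culture volume and compare it with the harvested total. Lower recovery in E8 means fixing the harvest first, while similar recovery with lower pre-harvest counts supports weaker growth.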